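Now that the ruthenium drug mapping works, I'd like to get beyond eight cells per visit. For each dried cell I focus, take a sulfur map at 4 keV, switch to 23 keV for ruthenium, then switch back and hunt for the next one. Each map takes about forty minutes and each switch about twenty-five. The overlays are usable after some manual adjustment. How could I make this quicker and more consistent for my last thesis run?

Map all the cells at 23 keV, switch once, then map them all at 4 keV. You currently spend about 130 minutes per cell, 50 of them switching. Batching brings that close to 80, so the same time should give you about twelve cells. Fix the switching time in advance so that every cell gets both maps.

Put ruthenium first because 4 keV X-rays are absorbed more strongly and may shrink even dried cells, making surface drug look internal against an earlier outline. This doesn't happen on every setup, so check whether your old overlays needed stretching, and photograph a spare cell before and after a sulfur map. If it shrinks, shorten the sulfur dwell.

Before travelling, photograph the windows and choose your cells, with a few spares. At the beamline, save each cell's position and focus, along with two or three landmarks visible at both energies, such as window corners or grid bars. After switching, refocus, remeasure the landmarks and apply the offset to your list. Check it on one cell, then queue the rest with a few micrometres of margin. Leave the sample mounted and revisit a landmark every couple of hours to catch drift. Those landmarks will also align your overlays consistently, though they can't correct shrinkage.

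Next, shorten the maps. Trim empty background and use fly scanning if available. If sulfur only provides the cell outline, doubling its step size cuts that map to about ten minutes, bringing you near twenty cells. Keep the ruthenium dwell as it is unless your existing maps show signal to spare.

It's also worth refitting your old 23 keV spectra. If zinc or potassium outlines the cell and nucleus well enough, you could reserve sulfur for a few examples and get perfectly registered maps of the rest from a single scan. Ruthenium L lines are excited at 4 keV too, but overlap chlorine, so I wouldn't rely on them.

Send the plan to your beamline scientist now so that the queue is ready, and alternate treated and control cells so that lost time still leaves a balanced set. If the beam has been unreliable, run two batches. The extra fifty minutes of switching secures complete pairs halfway through.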